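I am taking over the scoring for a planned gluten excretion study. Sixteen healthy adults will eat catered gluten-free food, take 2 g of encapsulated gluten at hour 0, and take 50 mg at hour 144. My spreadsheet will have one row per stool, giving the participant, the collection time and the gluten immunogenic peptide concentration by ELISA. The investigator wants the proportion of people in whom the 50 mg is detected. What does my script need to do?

It needs two clocks. I could simply find each person's first negative after the big dose and assign everything positive after hour 144 to the small one, but that risks overcounting. Peptides from 2 g often appear intermittently, and occasionally they are back at about a week after several negative days. That is around hour 168, exactly when I would expect the 50 mg to show. The concentrations are alike too, so I cannot sort them by size.

First, I will ask the bench to homogenise each stool and measure at least two aliquots, and I will request parallel urine results to help flag stray gluten. Even good samples will give patchy runs.

Next, I will calculate each positive's age from both doses. The provisional windows are hours 12 to 192 for 2 g and hours 156 to 216 for 50 mg, although later excretion is possible.

Then I will classify people. Someone with a positive after hour 192 and by hour 216 is detected. Someone with none between hours 156 and 216 is not detected. Someone whose positives in that window all come by hour 192 is "indeterminate, possible carryover". If a person were negative at hours 96, 120 and 140 and then positive only at hour 170, those three negatives would not rescue the result.

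I also want the schedule checked, as nobody has established how long a gap is enough. I will ask for some participants to skip the second capsule and keep collecting through hour 216, with positives retested from a fresh aliquot. A small group may show no rebound by chance. If positives do turn up in the second window, I will ask for a diet review and propose trying two weeks between doses.

Finally, with D detected, I indeterminate and N given the 50 mg, the script will print (D + I)/N and D/N side by side, and I will send the investigator both.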